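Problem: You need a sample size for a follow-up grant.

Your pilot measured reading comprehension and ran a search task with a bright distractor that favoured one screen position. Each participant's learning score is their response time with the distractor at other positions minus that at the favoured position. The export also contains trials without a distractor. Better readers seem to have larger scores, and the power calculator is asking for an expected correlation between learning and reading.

**Cause for caution.** Entering the raw correlation may power the wrong effect. The learning score, S, partly measures how strongly distractors capture attention, and inherits capture's relationship with reading, Y.

**Remedy.**

1. Recover the no-distractor trials. Calculate capture, C, as mean correct other-position time minus no-distractor time. Divide the other-position trials between S and C so that they share no noise.

2. Compute (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)] and its interval. Prefer a hierarchical model, since noisy C undercorrects.

3. Estimate each measure's reliability from thousands of within-condition random splits, corrected by 2r/(1+r).

4. Fit a minimum covariance determinant to odd versus even scores and flag squared distances over 13.8. Repeat steps 2 and 3 without those participants, reporting both versions. A few people can supply most of the apparent reliability.

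5. Plan around a conservative adjusted estimate. Expected raw correlations cannot exceed √(reliability of S × reliability of Y).

If reliability approaches zero, pilot a better measure first. Additional sessions are an unproven fix, so measure whether they help.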